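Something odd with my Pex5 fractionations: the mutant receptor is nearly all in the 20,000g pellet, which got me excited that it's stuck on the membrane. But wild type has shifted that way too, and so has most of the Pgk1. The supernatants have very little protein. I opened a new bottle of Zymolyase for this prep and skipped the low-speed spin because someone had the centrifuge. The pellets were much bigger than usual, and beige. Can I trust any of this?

No, not this prep. Your pellet is most likely full of unbroken cells. Pgk1 is cytosolic and should stay in the supernatant, and big beige pellets with little soluble protein fit poor lysis. Without the low-speed spin, intact cells went into the 20,000g pellet and took their Pex5 with them. The mutant may still be stuck on the membrane, but this can't tell you.

The likeliest cause is weak digestion by the new Zymolyase. Check whether it's 20T where you previously had 100T, a fivefold difference in activity, and whether it was fully suspended. Less likely, the cells were harder to digest because they were older or missed the DTT step, or they spheroplasted well but were under-homogenised. Look at any leftover pellet under phase contrast: walled cells point to digestion, and intact round spheroplasts to homogenisation.

Before repeating, test the enzyme on a small culture, alongside the old bottle if any remains. Pretreat with 10 mM DTT in 100 mM Tris pH 9.4 for 15 minutes, then digest at 30°C in phosphate-buffered 1.2 M sorbitol. Try 1, 2.5 and 5 mg of 20T per gram of wet cells for 30 to 60 minutes. Samples diluted into water should lose about 80% of their OD600 relative to undigested cells. Oleate-grown cells often need longer, and if the top dose fails, replace the bottle or use lyticase.

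Then Dounce gently on ice with protease inhibitors, clear twice at about 1,500g for 5 minutes, and spin that supernatant at 20,000g for 20 to 30 minutes. If the centrifuge is busy, a cold microfuge will do for clearing. Load equal proportions of cleared lysate, supernatant and pellet, and blot for Pgk1 and a peroxisomal membrane marker such as Pex14.

If Pgk1 is soluble and the mutant still pellets more than wild type, follow up with a flotation gradient, since aggregated Pex5 would pellet too.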